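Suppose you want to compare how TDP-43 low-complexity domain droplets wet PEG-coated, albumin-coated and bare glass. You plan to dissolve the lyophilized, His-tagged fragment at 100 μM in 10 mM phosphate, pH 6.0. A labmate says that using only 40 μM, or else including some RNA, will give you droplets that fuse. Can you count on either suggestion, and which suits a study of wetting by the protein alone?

**1. Does dropping to 40 μM really give larger, fusing droplets?**

Yes. With this fragment and buffer, droplets at 40 μM span a few micrometers and fuse, while those at 100 μM are below a micrometer and do not. Going up to 200 μM makes the sample clearer without restoring evident fusion. Nobody has pinned down why, but you can use the effect without knowing its cause.

**2. Does RNA work if you stay at 100 μM?**

Yes. Yeast RNA at a final 20 ng/μL produces fusing droplets within minutes. Aggregation starts no later, however, and you would be measuring wetting by a protein–RNA material.

**3. What should go onto the three surfaces?**

You need droplets whose shapes you can resolve, since tiny particles that fail to spread could be mistaken for evidence of a repellent coating. Cloudiness cannot establish that, so check size and fusion microscopically after 5 min at 25 °C. Use RNA-free protein at 40 μM on all three surfaces, and compare them at the same age.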